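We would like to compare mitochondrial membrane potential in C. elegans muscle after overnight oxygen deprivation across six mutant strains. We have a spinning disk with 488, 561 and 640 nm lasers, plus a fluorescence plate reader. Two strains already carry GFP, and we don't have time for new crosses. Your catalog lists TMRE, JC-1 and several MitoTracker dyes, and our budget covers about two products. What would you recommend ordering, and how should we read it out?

Order TMRE and, as your second product, the uncoupler FCCP. TMRE responds reversibly to potential and works with your 561 nm laser alongside GFP. JC-1 overlaps with GFP, and most MitoTrackers are retained after potential changes.

Use the spinning disk, because gut dye would dominate a plate reader signal.

1. Stain synchronized young adults overnight on seeded plates in the dark, starting at 100 nM TMRE. Pilot up to 1 µM on wild type, and use the lowest dose that clearly labels muscle.
2. Keep dye present during oxygen deprivation, with matched normoxic controls for every strain.
3. Mount in levamisole, never azide, and image at a fixed time after reoxygenation, staggering strains because potential changes quickly.
4. Using a 60x objective and identical settings, take unsaturated stacks of the same muscle region, away from the gut. Aim for 15 to 20 worms per condition in three independent runs.
5. Severe hypoxia produces mitochondrial protein aggregates that TMRE stains as bright puncta, which can hide depolarization. Mask out any puncta and count them separately, then take each worm's median background-subtracted mitochondrial intensity from single slices. The size of the bias is uncertain, so compare results with and without exclusion.
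6. Confirm that FCCP lowers the remaining signal, starting around 10 to 50 µM, and include unstained worms for autofluorescence.

Express each strain relative to its own normoxic control, since mutants can differ in dye uptake. If you already have FCCP or CCCP, buy MitoTracker Deep Red for the 640 nm channel instead. It helps outline mitochondria in the strains without GFP, but its loading depends on potential, so don't normalize to it.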